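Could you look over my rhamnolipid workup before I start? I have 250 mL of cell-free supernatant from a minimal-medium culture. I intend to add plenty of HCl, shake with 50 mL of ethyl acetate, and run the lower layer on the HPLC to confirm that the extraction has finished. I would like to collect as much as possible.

Save a starting sample, then stop the acid at pH 3.0, reversing any overshoot with NaOH before adding solvent. Much lower or higher values encourage a layer between the liquids that can cost you half your product, even when the water tests almost blank.

After centrifuging, keep that layer and assay the ethyl acetate too. Its concentration times its measured volume, divided by the starting rhamnolipid mass, is your recovery. The target is only lightly tested, so if the layer persists, compare pH 2 to 5 and take whichever puts most into the solvent.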